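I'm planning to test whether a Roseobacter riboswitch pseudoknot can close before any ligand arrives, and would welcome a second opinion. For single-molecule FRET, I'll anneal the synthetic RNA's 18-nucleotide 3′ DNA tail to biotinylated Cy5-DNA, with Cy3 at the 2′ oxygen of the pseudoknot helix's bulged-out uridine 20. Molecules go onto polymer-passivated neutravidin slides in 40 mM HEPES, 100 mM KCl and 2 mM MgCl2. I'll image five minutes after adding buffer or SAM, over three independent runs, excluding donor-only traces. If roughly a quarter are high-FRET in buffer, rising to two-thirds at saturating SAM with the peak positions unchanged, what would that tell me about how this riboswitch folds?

My first question is whether Cy3 could create the closed population. A quarter closed puts closure about 0.65 kcal/mol uphill. If unlabelled RNA were only 1% closed, the dye would have to contribute roughly 2 kcal/mol. That seems unlikely from the ribose of a bulged-out uridine, especially as SAM still drives the RNA towards the same FRET peak. A modest population shift is plausible, but wouldn't change the interpretation.

Could SAM run out or arrive too slowly? Tethered RNA amounts to roughly femtomoles or less, against about a nanomole of SAM in 10 µl at 100 µM. Even assuming a sluggish 10,000 per molar per second, binding takes about a second, against a 300-second wait, so neither worries me.

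I would conclude that the RNA adopts a closed, bound-like conformation, consistent with the pseudoknot, without ligand in 2 mM magnesium. SAM stabilises it, shifting the closed-to-open ratio from 1:3 to 2:1, about sixfold or 1.1 kcal/mol. Unchanged peaks suggest similar overall geometry, though local contacts may differ. This fits conformational selection, but establishing whether SAM actually binds the preclosed form, the open form or both would take opening and closing rates across SAM concentrations.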